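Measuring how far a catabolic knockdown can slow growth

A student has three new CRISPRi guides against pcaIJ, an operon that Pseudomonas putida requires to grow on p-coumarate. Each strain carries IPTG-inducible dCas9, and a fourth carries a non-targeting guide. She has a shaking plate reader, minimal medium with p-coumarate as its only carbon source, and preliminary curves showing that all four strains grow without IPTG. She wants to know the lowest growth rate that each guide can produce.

Her most important choice is when to add IPTG. Supplying it from the outset seems to give repression the longest time to act, yet the same dose given in early exponential phase can bring the minimum growth rate down by nearly half again. The mechanism is unsettled. Knockdown varies among genetically identical cells, and induction during lag may allow the weakly affected ones to found most of the population.

She should therefore begin with exponential precultures grown without inducer. After washing, the cells are diluted to an OD600 of 0.1 in medium containing 20 mM p-coumarate, distributed in 180 µL portions, and read every 15 minutes at 30°C. When ln(OD) begins a steady linear rise, each test well receives 20 µL of 2.5 mM IPTG, giving 0.25 mM. Uninduced wells receive water. Lag can last many hours and varies between runs, so the curve determines the moment.

The window closes as the culture grows, because old enzyme must be lost through division or decay. The doublings remaining equal log2(plateau OD / induction OD), with both readings blank-corrected, and should exceed three. Growth typically continues unchanged for a couple of hours and is slowest after about three doublings. Unusually stable proteins may take over six. Recording should span at least 24 hours.

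Growth rate is the slope of ln(blank-corrected OD) against time, evaluated in short overlapping windows. Each guide's minimum is compared with its pre-induction rate and with the induced non-targeting strain at a similar density, since exhausted substrate also slows growth. Whole-curve fits and endpoint densities can miss the phenotype.

Rescue by glucose indicates that the defect is catabolic. Parallel wells induced at inoculation show whether waiting helps each guide, which matters because the evidence comes from only one guide in a leaky system. If both schedules fail, stronger dCas9 expression is the next thing to try. The advantage may not apply when the aim is the longest lag.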